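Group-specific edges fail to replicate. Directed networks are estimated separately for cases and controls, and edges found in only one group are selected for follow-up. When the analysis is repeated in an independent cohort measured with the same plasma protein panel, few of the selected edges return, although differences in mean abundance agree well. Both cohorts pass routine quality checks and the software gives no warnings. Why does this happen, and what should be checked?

The likeliest cause is the selection rule: an edge detected in one group and missed in the other has not been shown to differ. Edges near the threshold come and go by chance, and they need far more samples to estimate than means do. Check the following, in order.

1. Measure sampling instability by bootstrapping each group and rerunning with permuted case labels. If permutation gives as many group-specific edges, the list is consistent with noise.
2. Check group sizes, since power affects edge counts, and rank edges by their difference in resampling frequency. For edges unique to the larger group, bootstrap both at full size, as downsampling usually loses more signal than it removes bias. For those unique to the smaller, bootstrap it and repeatedly subsample the larger to match, which costs the smaller no power. Check this choice on simulated data resembling yours.
3. Compare cohorts with direction ignored. Observational data often fit several orientations equally well, so if connections replicate but directions do not, report undirected edges or equivalence classes.
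4. Look for differences in covariates and handling. Age, kidney function, medication, plate and processing delay can alter correlations while passing quality checks. Adjust consistently, and be wary of edges among platelet or red cell proteins.
5. Inspect scatterplots for outliers and values near the detection limit, then filter poorly detected proteins or use ranks.

For the next attempt, test differences in partial correlation directly, with false discovery rate control. Judge replication by the sign and size of each difference in the second cohort. If nothing survives, compare protein modules or a small prespecified set of edges.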